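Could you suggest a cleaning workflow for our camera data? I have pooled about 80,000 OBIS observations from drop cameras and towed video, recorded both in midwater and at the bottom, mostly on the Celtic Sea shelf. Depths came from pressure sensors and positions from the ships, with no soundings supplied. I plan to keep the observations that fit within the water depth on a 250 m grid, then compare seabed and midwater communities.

A pressure sensor does not remove errors in ship position or gridded bathymetry, so a camera near the bottom can plot underneath it. Your filter could take roughly half of the observations, mostly over the shelf, with only a few percent of the rest counted as benthic.

Begin by excluding observations deeper than 500 m whose positions fall inside that contour. Expect a fraction of a percent, and give this number its own line in your report.

Next, subtract grid depth from camera depth, both positive downward, to get d. Set t from the reported depth accuracy. Treat d < −t as midwater and |d| ≤ t as seabed. Flag d > t, report that total separately, and store those observations outside the comparison.

Other groups have had mixed results, so try a random sample first. Map the flags and group them by survey and deployment, because all the animals seen at one stop fail together. Then vary t and see where attached animals such as sponges end up before you trust the community comparison.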